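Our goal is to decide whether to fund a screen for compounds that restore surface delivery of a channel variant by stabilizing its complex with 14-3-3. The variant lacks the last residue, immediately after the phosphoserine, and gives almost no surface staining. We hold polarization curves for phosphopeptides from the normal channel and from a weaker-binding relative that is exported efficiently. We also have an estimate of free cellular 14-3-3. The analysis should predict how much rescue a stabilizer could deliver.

The forecast depends on separating affinity from phosphorylation. Fitting a Kd to the staining would assign the entire defect to binding and overstate the room for improvement, since this deletion can also impair phosphorylation.

The variant will enter the model at 3 to 25 times its parent's Kd. Support for that interval is narrow, so we will replace it by titrating the synthetic phosphopeptide with the isoform used for the existing curves.

We will obtain the phosphorylated fraction f from phosphate-affinity gels, controlled with phosphatase treatment and an alanine substitution at the serine. A short kinase assay will test for slower modification.

We will then calculate occupancy as f × P/(Kd + P), with P the free 14-3-3 concentration. At fixed f, even perfect stabilization cannot lift occupancy above f. Protection from phosphatases might raise f, but will need its own test.

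If the variant already binds as tightly as the exported relative, we will defer the screen and investigate phosphorylation and COPI retrieval first.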